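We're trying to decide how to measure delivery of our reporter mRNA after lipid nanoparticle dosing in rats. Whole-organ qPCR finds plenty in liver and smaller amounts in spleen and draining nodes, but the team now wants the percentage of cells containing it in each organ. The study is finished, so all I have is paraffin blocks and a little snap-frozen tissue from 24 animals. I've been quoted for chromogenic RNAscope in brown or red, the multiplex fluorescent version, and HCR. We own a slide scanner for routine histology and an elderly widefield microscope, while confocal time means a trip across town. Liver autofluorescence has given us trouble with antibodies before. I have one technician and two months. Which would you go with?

I'd choose red chromogenic RNAscope. It suits your blocks and scanner, avoids autofluorescence in brightfield, and stands out from liver and spleen pigments that mimic brown.

- Spend two weeks piloting all three organs with Ppib, dapB and undosed tissue.
- Crowded, dark nuclei in spleen and nodes may hide dots. The red product fluoresces, so score the same pilot cells in brightfield and through a TRITC/Cy3 filter on your widefield, against controls. If brightfield misses positives, count those organs in sampled fluorescence fields.
- Stain the 72 or so sections plus controls over three weeks, mixing groups across runs. Avoid alcohol after the red.
- Scan at 40x and count in QuPath, setting the positivity threshold from undosed tissue. Score heavily loaded cells by stained area, since dots merge.

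Multiplex fluorescence is better if you need cell identities, perhaps on a subset. HCR is cheaper but needs more optimization than your deadline allows.

Signal includes mRNA trapped in endosomes, so add reporter immunohistochemistry on adjacent sections if the team means functional delivery.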